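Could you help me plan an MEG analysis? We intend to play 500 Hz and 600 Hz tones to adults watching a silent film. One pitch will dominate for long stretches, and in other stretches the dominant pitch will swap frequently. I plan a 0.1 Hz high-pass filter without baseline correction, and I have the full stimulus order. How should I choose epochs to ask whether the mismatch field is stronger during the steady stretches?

Label the epochs in two ways, because the customary rule has a weakness in EEG. With a 0.1 Hz high-pass, an average reference and no baseline correction, demanding five repetitions yields a clear mismatch response but sometimes misses its enlargement in stable phases. A two-repetition minimum with matched standards picks that up. This advantage is known for one two-tone EEG paradigm in healthy young men, so for MEG it is something to try and check.

For the first set, take every pitch change preceded by at least two identical tones. At each preceding run length, keep an equal number of repeated tones with that same history as standards.

For the second set, take changes after at least five identical tones, and use the sixth tone of a run as the standard.

Give both sets identical preprocessing. From each, estimate the stable mismatch minus the volatile mismatch, with a confidence interval. Put the two estimates side by side in your paper to show how much the answer depends on labelling.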